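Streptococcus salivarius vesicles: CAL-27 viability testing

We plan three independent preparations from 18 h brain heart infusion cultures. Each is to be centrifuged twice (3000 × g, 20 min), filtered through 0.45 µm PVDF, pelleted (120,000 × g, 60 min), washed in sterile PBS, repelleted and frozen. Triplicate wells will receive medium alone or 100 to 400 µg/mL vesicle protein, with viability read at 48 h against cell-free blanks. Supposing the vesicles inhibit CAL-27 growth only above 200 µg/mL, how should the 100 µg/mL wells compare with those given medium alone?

Besides vesicles, the treated wells receive whatever survived purification and some PBS, neither of which is in the medium-only wells. The question is whether those extras could move the reading at your lowest dose.

Live bacteria would matter most, because a few could multiply, acidify the medium and reduce a viability dye themselves. However, S. salivarius cells are roughly 0.5 to 1 µm across and usually grow in chains. Two spins remove most of them, and a 0.45 µm filter should retain nearly all the rest. A survivor would have to withstand freezing and any antibiotics in your medium, and enough growth to distort the assay would usually show as turbidity, yellowing or visible cocci. I think this is unlikely, and plating an aliquot would confirm it cheaply.

Broth carryover is also limited. Each pelleting plausibly reduces soluble material by tens of times or more, leaving negligible acid and soluble broth components. Some particulate broth protein may co-pellet and inflate the nominal dose, but that would mean slightly fewer vesicles, keeping you below the threshold. As for PBS, a stock of roughly 2 mg/mL would make up 5% of the well at 100 µg/mL, which should barely affect growth. It could matter at 400 µg/mL with a dilute stock, so match the volume across wells.

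Finally, medium-only blanks would not cancel any signal from the vesicles themselves. Washed vesicles should scatter little light and have little sustained reducing activity beside a well of growing cells, so I would expect a few percent at most.

The 100 µg/mL wells should therefore read about the same as medium alone, near 100% viability within ordinary well-to-well variation. That dose is half your supposed threshold, and nothing in this preparation is likely to create apparent inhibition there.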